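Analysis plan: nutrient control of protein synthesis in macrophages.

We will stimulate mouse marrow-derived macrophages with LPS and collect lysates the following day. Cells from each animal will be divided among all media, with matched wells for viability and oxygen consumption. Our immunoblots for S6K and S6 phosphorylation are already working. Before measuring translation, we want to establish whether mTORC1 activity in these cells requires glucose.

The primary contrast will be 10 mM glucose against 2, 1 and 0 mM, with no other sugar supplied. After 8 hours of activation in normal medium, cells will be washed and given test media with dialysed serum for about 20 hours. We will infer glucose dependence if pS6K and pS6 decline in viable cultures, using 20 nM rapamycin as the inhibited reference. An accompanying increase in pACC will indicate AMPK activation.

Replacement with 10 mM galactose will be a secondary contrast, interpreted as restricted glycolysis. In activated dendritic cells, this treatment ends nitric oxide production and frees respiration, so AMPK remains quiet and mTORC1 keeps signalling. Preserved pS6K in galactose therefore will not count as evidence of glucose independence. HIF1α will not serve as a proxy for mTORC1 either, because both treatments remove it.

That pattern is qualitative and may not extend to macrophages. We will check it in the galactose wells by measuring pACC and ATP-linked respiration, defined as basal oxygen consumption minus consumption after oligomycin.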